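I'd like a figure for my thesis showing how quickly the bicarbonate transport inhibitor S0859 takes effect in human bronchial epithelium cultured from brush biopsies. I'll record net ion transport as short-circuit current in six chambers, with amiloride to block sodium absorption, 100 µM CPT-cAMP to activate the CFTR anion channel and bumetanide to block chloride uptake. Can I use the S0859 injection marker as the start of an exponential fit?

A time constant fitted from that marker would combine two opposite responses. S0859 briefly nudges current upward in human bronchial cultures before lowering it modestly.

Run matched cultures with your usual drugs plus 10 µM CFTRinh-172 to block CFTR, then give S0859 or solvent. With secretion plotted upward, note when the rise, which survives the block, finishes.

From that time onward, try fitting your unblocked traces to I(t) = I∞ + A·exp(−t/τ). Here I∞ is the plateau, A is the amplitude and τ is the apparent time constant, including drug access.

You could instead subtract the blocked response as an approximation, but only if it comes back to baseline. One that stays lower contains real inhibition that you would be discarding.

The delayed window is an unproven way to get kinetics, so move its start later and fit again. Put τ in your thesis if the fits agree. If they disagree, or most of the fall happens during the transient, show only the settled drop in current.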